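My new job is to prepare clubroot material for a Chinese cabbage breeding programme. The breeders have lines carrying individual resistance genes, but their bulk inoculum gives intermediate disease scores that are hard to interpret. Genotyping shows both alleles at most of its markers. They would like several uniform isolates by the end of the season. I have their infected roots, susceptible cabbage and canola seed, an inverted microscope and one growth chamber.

I should raise each isolate from all the resting spores in one intact, washed host cell. Picking single spores is tempting, but I would expect over four in five attempts to fail. A cell delivers thousands of spores and usually establishes infection. Its descendants are usually nearly pure as well, probably because one genotype dominates the cell.

The evidence comes from one laboratory using Canadian strains in fresh, chamber-grown canola galls. Cabbage galls are untested, so I will go through canola and verify everything.

1. I will propagate the population for about five weeks at 20°C, harvesting when spores are mature and densely packed but before decay. I will save tissue for parental DNA.
2. I will digest chopped galls in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, shaking gently in darkness at room temperature.
3. I will pick sharply outlined, spore-filled cells, which keep their original shape. Any that leak or show internal boundaries must go, since boundaries mean several cells.
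4. I will move each through fresh water drops until no free spores are visible, because strays could bring other genotypes.
5. I will vortex each gently with small beads in 100 µL of water for about 12 minutes, apply it to three six-day-old susceptible seedlings in one pot, and harvest after five weeks.
6. I will screen every isolate with markers that are mixed in the parent, then sequence purified spores from parent and isolates to at least 40×. Identical filters will retain mixed calls, with depth of at least 10 and minor-allele frequency of at least 5%.
7. I will divide mixed SNPs by all called SNPs, accept about 1% or less, and otherwise re-isolate.

The breeders should get several isolates per gall, since races can differ. I will label them nearly pure, because rare genotypes can escape detection.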